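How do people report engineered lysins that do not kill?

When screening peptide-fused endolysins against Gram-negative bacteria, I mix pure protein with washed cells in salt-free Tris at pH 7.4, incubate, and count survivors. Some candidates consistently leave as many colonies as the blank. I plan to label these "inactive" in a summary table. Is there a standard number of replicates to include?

Best answer: Vary the conditions before adding replicates. Repeating one buffer can repeatedly miss a fusion that kills in another, or at slightly higher pH.

Test 20 mM HEPES and Tris, both at pH 7.4 and 8.0, against approximately a million CFU/mL at 37°C. Plate neutralized samples after 0, 1, 3, 6 and 12 hours. Each condition needs its own surviving storage-buffer control, giving log10(control CFU/treated CFU). Write "conditionally active" if a condition reaches your preset threshold in three independent cultures. If nothing kills, write "no detectable killing" and list what you tried.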